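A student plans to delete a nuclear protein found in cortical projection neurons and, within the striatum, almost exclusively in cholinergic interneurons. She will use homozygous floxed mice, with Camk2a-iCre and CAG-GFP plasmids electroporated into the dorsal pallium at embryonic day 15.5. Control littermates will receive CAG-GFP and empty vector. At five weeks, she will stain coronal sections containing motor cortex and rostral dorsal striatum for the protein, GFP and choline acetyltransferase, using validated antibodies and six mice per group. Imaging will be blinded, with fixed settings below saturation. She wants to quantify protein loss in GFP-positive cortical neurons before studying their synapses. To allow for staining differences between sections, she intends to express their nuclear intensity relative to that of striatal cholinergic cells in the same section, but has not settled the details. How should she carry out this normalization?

A reference population must share the section's staining conditions while escaping the deletion. Every cell in these mice is floxed, so the question is whether Cre could reach the cholinergic interneurons.

The plasmids enter the lateral ventricle, which borders both pallium and subpallium, but the electric field directs them into dorsal progenitors. At embryonic day 15.5, these mainly produce upper-layer projection neurons that stay in the cortex. Striatal cholinergic interneurons arise ventrally, and most have already been born and left the ventricular surface. Even a somewhat misdirected pulse is unlikely to reach them.

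The electroporated neurons do later send axons into the dorsal striatum, so she should expect green fibres there. These do not imply local recombination, because Cre acts in the nucleus and plasmid expression offers no efficient route across synapses. Nor should those axons contribute much target staining, since the protein is nuclear. Altered cortical input could conceivably change its expression in the interneurons, but only a fraction of their input is manipulated, and nothing given suggests such regulation. We can be fairly confident that the reference is sound.

For the measurement, she should select cortical cells by GFP and reference cells by choline acetyltransferase, outlining nuclei without consulting the target channel. Otherwise, the nuclei that have lost the protein would be the easiest to miss. She then subtracts local background from each mean nuclear intensity and divides each cortical value by the median cholinergic value in that section.

Suppose a control neuron reads 800 against a reference of 1,000, giving 0.8. A Cre neuron in a more weakly stained section reads 100 against 500, giving 0.2. It retains a quarter of the control signal, although the raw values suggested an eighth. The two cell types need not express equal amounts, because the same kind of reference is used in both groups.

She should go ahead with this normalization, averaging the ratios within each section and then each mouse, and comparing the six Cre mice with the six controls.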